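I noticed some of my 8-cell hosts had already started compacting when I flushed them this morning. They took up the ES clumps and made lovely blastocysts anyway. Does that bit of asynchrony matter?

No, that much asynchrony is normal and doesn't matter. Compaction begins during the 8-cell stage, and embryos from a single flush at E2.5 commonly differ by several hours. Those just starting to compact are perfectly good hosts, and yours have taken up the clumps and made good blastocysts, so transfer them as usual.

It only becomes a nuisance when the hosts are well-compacted, later morulae, whose outer cells are sealing together and tend to leave the ES clump outside. If most of a future batch looks like that, flush two or three hours earlier. On the day, you can loosen them with a few minutes in calcium- and magnesium-free medium, then return them to normal medium for aggregation.

With a mixed batch, set up the most advanced embryos first. If your ES cells are fluorescent, a quick look before transfer will confirm that they have reached the inner cell mass.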